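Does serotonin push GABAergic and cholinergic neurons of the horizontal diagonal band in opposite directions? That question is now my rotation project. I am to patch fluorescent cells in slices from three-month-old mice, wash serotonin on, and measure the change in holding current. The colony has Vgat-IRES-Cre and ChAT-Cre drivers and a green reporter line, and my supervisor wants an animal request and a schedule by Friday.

My biggest decision is how to label the Vgat cells. Breeding to the reporter would save surgery, but that cross can also label most cholinergic neurons, putting the same cell type on both sides of my comparison. Adult Cre-dependent virus labels very few. The basis is narrow, a ZsGreen reporter in the diagonal band and ventral pallidum/substantia innominata, but it is enough for me to choose virus. The cross probably preserves a trace of brief Cre activity during development.

ChAT-Cre crosses are usually about as specific as virus, so breeding will do there. Other labs don't all get the same results, which is why I'll include staining.

1. I'll confirm my coordinates with a pilot injection.
2. I'll inject eight-week-old Vgat-IRES-Cre mice unilaterally with 30 nl of Cre-dependent AAV, serotype 10, at about 1 × 10^12 genomes/ml. Any control cells for this group will also be labeled virally, with a fluorophore-only vector.
3. I'll inject Cre-negative littermates to test for leak. Dark tissue there establishes Cre dependence, but doesn't tell me which cells are labeled in the others.
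4. I'll breed the ChAT cross and exclude mice with obvious off-target expression.
5. At twelve weeks, I'll stain 40 µm diagonal band sections from both groups with goat anti-ChAT (AB144, 1:2,000, overnight). I expect very few viral Vgat cells to stain. Roughly 90% or more of labeled ChAT-cross cells should, and a lower figure means moving that group to virus and restaining.
6. Four weeks after injection, I'll cut 250 µm coronal slices in ice-cold NMDG solution, patch fluorescent cells with 0.5% biocytin in the pipette, and apply serotonin. The ChAT mice will be recorded at the same age.

Friday's request will list reporter-free Vgat-IRES-Cre mice for injection, their Cre-negative littermates, and ChAT-Cre × reporter breeding pairs.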